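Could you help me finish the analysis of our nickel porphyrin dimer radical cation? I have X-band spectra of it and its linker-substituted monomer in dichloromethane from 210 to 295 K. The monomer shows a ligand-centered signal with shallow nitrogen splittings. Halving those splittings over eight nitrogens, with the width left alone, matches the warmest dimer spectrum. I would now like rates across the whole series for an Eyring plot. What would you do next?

Start by measuring the proton couplings buried in those lines. Your match does not establish that they are negligible or that exchange is fast. Proton averaging narrows lines while finite hopping broadens them, so an unchanged width may be a coincidence, and nitrogen-only exchange fits can still fail.

1. Record Q-band Mims ¹H ENDOR of both frozen samples near 80 K. Matching spectra justify transferring monomer couplings.
2. Simulate the ENDOR before accepting DFT values, which can overweight the linker. If needed, fit the core spin fraction, recalculating dipolar tensors and rescaling contact terms.
3. Exchange the largest isotropic proton couplings alongside nitrogen, each active only while its site holds the spin.
4. Refit the monomer's residual width at every temperature with this model and negligible exchange. The old width already includes those protons.
5. Fix these widths and fit k alone.

Confirm localization from near-infrared bands, and discard temperatures where a similarly sized delocalized dimer broadens. This procedure has had little testing, so gauge your own bias by repeating the fits without protons.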